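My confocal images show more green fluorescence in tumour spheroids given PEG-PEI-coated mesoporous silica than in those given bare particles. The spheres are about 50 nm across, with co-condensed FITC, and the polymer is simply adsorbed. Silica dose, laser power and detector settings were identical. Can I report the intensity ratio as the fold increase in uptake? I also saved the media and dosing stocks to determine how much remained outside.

That ratio will not give you uptake. In neutral buffer, this coating can weaken fluorescence some 5- to 20-fold, the opposite of what its charge suggests. For spheres of your size, plan around twentyfold, but verify it because the supporting data are sparse.

Give a bare control the coating incubation and washes without polymer. Read both suspensions at equal silica concentration with unchanged settings, and calculate R = (coated − blank)/(bare − blank). If the coated particles are dimmer, your brighter spheroids support greater uptake qualitatively. Even R cannot make this a fold increase, since pH inside cells alters emission further. Confirm it with a pH-insensitive dye or a label-free measurement.

The saved media can be quantified once the dye is freed from the silica. Build one standard series per dosing stock in matching medium. Adjust standards and samples to 1 M NaOH, rock them together overnight, and read near 490 nm excitation and 520 nm emission. Use (signal − blank)/slope with the appropriate series, bearing in mind that leaked label contributes too.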